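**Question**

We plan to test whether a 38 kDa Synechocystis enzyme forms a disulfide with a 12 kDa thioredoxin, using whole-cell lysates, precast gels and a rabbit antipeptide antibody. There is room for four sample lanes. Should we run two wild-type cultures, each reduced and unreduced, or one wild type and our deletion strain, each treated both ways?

**Best answer**

You are relying on a size match, and different substances of equal size tend to be recorded as the expected one. An infection marker in beer, for instance, can be mistaken for a familiar plant compound because their masses are identical.

Your 50 kDa complex would run close to the Rubisco large subunit, RbcL, so a second culture might merely reproduce a false complex.

Use the deletion strain. In Arabidopsis leaves, leaving out reductant can strengthen nonspecific signal at RbcL. The evidence is sparse, the cause is unknown, and cyanobacteria may differ, but suspect RbcL first if the band appears only unreduced. Compare its position with a total-protein stain, then inspect the unreduced deletion lane. A band remaining there cannot contain your enzyme.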